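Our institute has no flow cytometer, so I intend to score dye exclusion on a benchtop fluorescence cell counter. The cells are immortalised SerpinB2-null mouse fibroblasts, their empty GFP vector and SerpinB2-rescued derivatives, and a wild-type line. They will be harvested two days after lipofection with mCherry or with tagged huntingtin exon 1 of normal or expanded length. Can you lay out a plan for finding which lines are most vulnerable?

Build the comparison on mock wells, given reagent but no DNA, for each of the four lines. In null cells, normal huntingtin is roughly as toxic as expanded. In their empty-vector derivative, mCherry alone also kills, while rescued cells tolerate it. Whatever instrument does the counting, dividing by those controls makes a vulnerable line look resistant and masks the rescue.

First, set up 6-well plates and lipofect 200 ng of plasmid per well, using an identical dose of reagent in the mocks. Choose an exclusion dye that your counter can distinguish from GFP and mCherry.

Second, at 48 hours, save the medium and combine it with the detached monolayer, so that floating dead cells enter the count. Record live cells as a fraction of all cells. Do not select red cells, as the mocks have no equivalent population.

Third, check the proportion transfected. It must be comparable across lines and large enough that untransfected survivors do not swamp a loss.

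Fourth, divide each well's live fraction by the average for its own line's mocks. Treat mCherry and normal huntingtin exactly as you treat the expanded construct. You give up matching for DNA, but you can now see which controls hurt which lines.

That calculation will not explain the deaths. The sensitivity depends on losing SerpinB2, but whether it reflects poor handling of extra protein or a response to incoming DNA is unsettled. To pursue this, repeat with an equal mass of matched promoterless plasmid of the same purity. Should it prove harmless while the expressing plasmid kills, try lowering expression. Should both kill, use the promoterless wells as the reference for expression toxicity.

Finally, rank the lines on their mock-normalised viability for each construct, and put the control results alongside any construct-to-construct ratio.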